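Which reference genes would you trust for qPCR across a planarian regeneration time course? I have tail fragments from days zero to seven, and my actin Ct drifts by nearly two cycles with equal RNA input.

I would trust the geometric mean of two or three genes validated on your own time course. Assuming Schmidtea mediterranea, I would start with ura4 and elongation factor 2, both commonly used in planarians, and screen gapdh and a ribosomal protein gene alongside them. Choose from different pathways, because coregulated genes can look stable simply by drifting together. I would drop actin, since two cycles is roughly fourfold and its expression can change as tissues remodel.

First check whether the drift is biological. Run all candidates on the same cDNAs from days 0, 1, 3, 5 and 7, with at least three biological replicates of five to ten fragments each. If actin moves alone, replace it. If everything moves together, suspect RNA quantification, degradation or inhibition of reverse transcription, especially as small fragments give low yields and pigment can carry over. A fivefold cDNA dilution should add about 2.3 cycles, and a smaller shift suggests PCR inhibition. A foreign RNA spiked in before reverse transcription checks that step too. Column cleanup, DNase treatment and fluorometric quantification usually help.

Rank the candidates with geNorm or NormFinder, aiming for a geNorm M below about 0.5 and time point means within roughly half a cycle, with no trend. Primer efficiencies should be 90 to 110%. Reverse transcribe everything in one batch, and keep each gene's time course on one plate where possible.

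If none passes, pick moderately expressed, flat transcripts from a published regeneration RNA-seq time course, ideally one with tail fragments, and validate them the same way. Normalizing to carefully measured input with the spike-in is a reasonable fallback.

Freeze your day zero tails immediately after cutting, since wound responses begin within the first hour and whole animals have a different tissue composition. Also, do not discard RNA just because it shows one dominant ribosomal band. Planarian 28S splits on heating and runs near 18S, so good samples can receive misleading integrity scores.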